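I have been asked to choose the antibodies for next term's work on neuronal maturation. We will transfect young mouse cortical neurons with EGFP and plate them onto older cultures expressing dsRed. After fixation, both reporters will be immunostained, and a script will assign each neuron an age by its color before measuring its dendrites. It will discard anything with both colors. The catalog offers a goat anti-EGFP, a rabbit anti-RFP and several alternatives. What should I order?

I need trial sizes first. With one goat anti-EGFP and rabbit anti-RFP combination, neurons carrying only EGFP stain in both colors, while dsRed neurons stay red-only. Our script would then discard the young neurons, and the older ones would look reassuringly clean. So I will stain separate EGFP-only and dsRed-only coverslips with every primary and secondary in the candidate set, and image them at our working settings. If the EGFP coverslip turns red, I will test another combination the same way. The bulk order goes to a set that shows each population in its own color alone.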